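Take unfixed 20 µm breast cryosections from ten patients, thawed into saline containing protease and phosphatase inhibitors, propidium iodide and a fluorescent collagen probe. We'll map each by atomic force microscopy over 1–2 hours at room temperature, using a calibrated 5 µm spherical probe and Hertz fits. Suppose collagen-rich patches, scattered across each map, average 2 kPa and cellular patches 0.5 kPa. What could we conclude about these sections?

My first thought is that thawed, unfixed tissue could soften over two hours, making whatever was probed last look softest. To create this result, though, it would have to soften about fourfold, with the cellular patches consistently measured later. The patches are scattered across each map, so both types get sampled throughout. Fibrillar collagen is also stable over this period, and the inhibitors slow proteolysis. Cellular areas might drift somewhat more, but I'd expect that to adjust the ratio modestly.

Next I wonder what the bath does besides preserving and labelling. The collagen probe binds the very component that reads stiff, and propidium iodide intercalates into DNA, so either could alter mechanics a little. At staining concentrations, however, neither acts as a fixative, and I see no plausible route to a fourfold change. Saline may cause some swelling, while phosphatase inhibitors have little contractile activity to influence in cells already ruptured by freezing. That rupture does mean propidium iodide marks essentially all nuclei, and that the cellular value describes dead, permeabilised material.

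Then there is the glass underneath. Taking 5 µm as the probe diameter and assuming an indentation of 0.5–1 µm, I get a contact radius of roughly 1.1–1.6 µm in a 20 µm section. That would inflate the modulus by roughly 5–10%, in the same direction for both patch types, which is far too little to explain the contrast.

I would conclude that, in these sections, collagen-rich patches are about four times stiffer than cellular patches, with apparent Young's moduli of 2 versus 0.5 kPa at this probe scale and loading rate. That is a real spatial association between collagen and stiffness in thawed tissue. It doesn't establish that collagen alone causes the difference, or that living breast tissue has the same absolute values.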